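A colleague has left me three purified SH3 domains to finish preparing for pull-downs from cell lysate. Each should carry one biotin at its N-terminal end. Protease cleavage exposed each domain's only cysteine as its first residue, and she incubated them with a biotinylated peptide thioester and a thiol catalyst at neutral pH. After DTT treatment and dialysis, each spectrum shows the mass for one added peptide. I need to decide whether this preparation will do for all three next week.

Do I have any reason to doubt the position or the lifetime of these labels? I would if she had used an aldehyde such as a 2-pyridinecarboxaldehyde on ordinary termini. That linkage can reverse, especially with other proteins around to capture the reagent, and stray adducts may outlast it. I would then compare several reagents on each domain, because neither a single addition nor success on a neighboring domain would prove much.

What she actually combined was a thioester and an N-terminal cysteine, which is native chemical ligation. The thiol captures the peptide and passes it to the adjacent amine, making an ordinary backbone amide. There are no other cysteines to hold a stray thioester, and excess thiol would release one anyway. The product is as durable as the rest of the backbone, with no equilibrium for the lysate to pull backward.

So I can read one addition as the intended N-terminal product in all three cases. I will keep her procedure, freeze aliquots and set up the pull-downs with the usual beads-only control.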